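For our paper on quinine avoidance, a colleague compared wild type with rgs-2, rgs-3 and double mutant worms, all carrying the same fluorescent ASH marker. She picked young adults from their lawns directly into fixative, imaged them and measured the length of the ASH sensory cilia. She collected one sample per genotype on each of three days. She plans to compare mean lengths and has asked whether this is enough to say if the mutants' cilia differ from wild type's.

Measurements like these arise from a structure preserved at the moment of fixation. The marker outlines the cilium, a confocal stack captures it, and the observer traces it from base to tip. Variation comes mainly from the animals, their age, the preparation and the tracing.

With these strains, a reviewer should recall when one sampling time is inadequate. In live avoidance assays, the mutants change from seemingly defective to hypersensitive as time off food passes. The singles do so at around half an hour and the double at around 45 to 60 minutes, though support for the exact times is limited. Such assays require every genotype to be followed for at least an hour, with wild type at each point.

Her worms went directly from food into fixative. They had no period of deprivation, and her readout is anatomical, so that behavioral switch cannot affect the comparison. One collection point is suitable, and she should finish the analysis as planned.

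1. She should confirm that age, fixation and imaging settings matched across strains.
2. She should trace coded images in three dimensions, applying the same exclusion rule to every incomplete stack.
3. Where both ASH cilia were measured, she should average them so that each worm contributes one value.
4. She should plot those values by genotype and day, then fit length against genotype with day as a blocking factor.
5. She should report each mutant's difference from wild type with a confidence interval, adjusting for the three comparisons.

A clear difference can be read as altered cilium length in fed young adults. A narrow interval around zero supports similar lengths, while a wide one calls for more samples collected in the same way. I would approve the design as it stands.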